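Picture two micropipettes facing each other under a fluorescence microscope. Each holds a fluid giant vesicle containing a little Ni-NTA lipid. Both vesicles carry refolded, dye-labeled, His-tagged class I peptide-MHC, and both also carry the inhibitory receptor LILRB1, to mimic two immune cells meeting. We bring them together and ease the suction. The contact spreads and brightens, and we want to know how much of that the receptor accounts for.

The customary control is a pair coated with an unrelated tagged protein, such as CD58, and everything above that is credited to the receptor. Its flaw is that CD58 can stay evenly spread while class I, prepared this way, binds itself across the gap. Having no known homophilic interaction does not make a protein inert.

So pick up two vesicles carrying only the MHC. Match the density, membrane tension and contact time to your real experiment. Subtract background, then divide the mean contact intensity by the sum of the two free-membrane means. Overlap gives one, and a lipid dye should confirm that. An MHC ratio above one is your self-binding baseline. Test the receptor alone too, and compare at least three preparations. Only enrichment beyond the baseline argues for a receptor contribution, which you can test directly by pairing an MHC-only vesicle with a receptor-only vesicle.

This behavior rests on one laboratory's evidence, and refolding, dye or aggregation could contribute. That is why you measure it for each batch.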